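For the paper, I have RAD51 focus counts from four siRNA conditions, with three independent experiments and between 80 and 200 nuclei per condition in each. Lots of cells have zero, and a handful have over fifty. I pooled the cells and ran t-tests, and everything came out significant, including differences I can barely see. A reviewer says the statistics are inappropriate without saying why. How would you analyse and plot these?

The reviewer almost certainly means pseudoreplication: your n is three experiments, and treating hundreds of nuclei as independent makes trivial differences significant.

1. Fit a negative binomial mixed model, which handles skewed counts. In R's glmmTMB, use foci ~ condition + (1|experiment) + (1|experiment:condition), with family nbinom2.
2. Check for excess zeros with DHARMa, adding zero inflation only if needed.
3. Report fold changes against control with 95% confidence intervals and Dunnett's correction.
4. Draw a SuperPlot, showing every nucleus faintly with experiment means overlaid and coloured by experiment. A square root axis accommodates both extremes.

A simpler, defensible alternative is repeated measures ANOVA with Dunnett's test on each experiment's mean, or its percentage of nuclei with at least five foci. Since RAD51 foci form mainly in S/G2, check that your siRNAs haven't shifted the cell cycle.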